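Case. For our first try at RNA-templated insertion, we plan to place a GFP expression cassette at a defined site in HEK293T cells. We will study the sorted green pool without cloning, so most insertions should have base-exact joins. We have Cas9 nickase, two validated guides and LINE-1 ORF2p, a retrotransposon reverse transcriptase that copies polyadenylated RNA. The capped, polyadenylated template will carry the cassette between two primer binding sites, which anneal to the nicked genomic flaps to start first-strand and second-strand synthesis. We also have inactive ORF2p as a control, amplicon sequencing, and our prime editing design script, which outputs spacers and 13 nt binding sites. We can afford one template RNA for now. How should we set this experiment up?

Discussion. The recorded result will be the percentage of green cells, read as exact insertions at the chosen site. For that reading to hold, fluorescence must come from integrated DNA, copying must begin at the intended nick, and both ends must resolve correctly.

Direct translation of the template could give green cells without insertion. That signal fades, and placing the cassette antisense in the RNA avoids it, so it does not threaten the final pool.

Integration elsewhere is harder to dismiss. ORF2p is known to carry its own endonuclease and to prime on poly(A) at T-rich genomic nicks. A cassette with its own promoter could shine from any such site. Inactive ORF2p would remove both correct and stray insertions, and target amplicons would never show the strays. Since Cas9 supplies the nicks, that endonuclease should be dispensable.

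The remaining step is joining, where the script's default looks doubtful. Thirteen bases suit prime editing because the binding site is tethered to Cas9, right beside the flap. Here a separate, long RNA must find the first flap while its poly(A) tail offers a competing start. The resulting cDNA must then find the second flap. If these short duplexes fail to hold, end joining could still capture the cassette, leaving green cells with deletions or extra bases. Sorting would not distinguish them from exact products.

Longer sites should favour joining by annealing. Cas9 exposes only about 17 bases of flap, so further pairing depends on duplex opening or repair processing, which argues for a moderate extension. Around 30 bases is a judgement, not a known optimum, but with only one template it is a better bet than 13.

The single RNA should therefore carry the antisense cassette between roughly 30 nt sites, the 3′ site complementary to the first flap and the 5′ site matching the second, so that its cDNA can anneal. Use endonuclease-dead, polymerase-active ORF2p alongside the inactive control, and sequence both junctions in the sorted pool. Confidence is moderate that this improves precision, and a mostly exact pool remains to be demonstrated.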